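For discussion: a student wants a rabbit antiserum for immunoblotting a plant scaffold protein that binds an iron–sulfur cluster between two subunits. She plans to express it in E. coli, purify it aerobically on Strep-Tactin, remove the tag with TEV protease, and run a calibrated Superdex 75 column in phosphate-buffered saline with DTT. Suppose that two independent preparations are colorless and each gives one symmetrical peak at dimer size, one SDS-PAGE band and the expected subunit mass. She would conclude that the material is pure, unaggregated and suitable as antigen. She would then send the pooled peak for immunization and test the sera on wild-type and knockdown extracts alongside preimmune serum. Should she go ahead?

A colorless preparation makes me think the iron–sulfur cluster is largely absent, which would be unsurprising for a scaffold purified in air. Does that matter here? It would for studying cluster transfer, but she wants antibodies that recognize denatured protein on a blot. Those depend mainly on stretches of sequence that the cluster-free protein still carries. A labile cluster would be unlikely to survive adjuvant and injection anyway, so anaerobic purification or reconstitution would gain her little.

Then I wonder about a dimer-sized peak without the bridging cluster. The subunits may associate through their own contacts, or an elongated monomer may elute early. A disulfide-linked dimer is less likely with DTT present. Gel filtration cannot settle this, but she is not claiming a cluster-bound dimer. One symmetrical peak at that size on a calibrated column, in two preparations, reasonably supports her claim that the material is unaggregated.

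Contaminants could matter more, since rabbits can respond strongly to traces of bacterial protein or TEV protease. However, affinity purification followed by gel filtration, a single band and the expected subunit mass are good evidence of antigen-grade purity. The cleaved tag should separate easily, and antibodies to trace protease are unlikely to matter in ordinary plant extracts. Phosphate-buffered saline with the usual small amount of DTT is also no real obstacle to immunization.

Finally, the serum might recognize related scaffolds or unrelated plant proteins. Further purification would not prevent recognition of shared epitopes, and her planned tests address this directly. Preimmune serum reveals existing reactivity, while a band of the right size that weakens in the knockdown ties the signal to her target.

I am fairly confident that none of these risks undermines her conclusion, which claims only what an immunoblotting antigen needs. She should go ahead as planned.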